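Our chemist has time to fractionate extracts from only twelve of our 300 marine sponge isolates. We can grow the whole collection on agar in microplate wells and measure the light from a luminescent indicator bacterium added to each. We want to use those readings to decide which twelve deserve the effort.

The shortlist depends on what makes a well bright. Write its signal as S = B + C + R, for background, central light and rim light.

With the indicator set in agar, a strong but poorly diffusing antibiotic can erase C while sparing R. Uninhibited light is roughly a thousand times B or more, so a thin surviving ring can disqualify an excellent candidate. To remove R, deliver the indicator in liquid: add 100 µL of nutrient broth containing 5 × 10^5 CFU/mL to each week-old culture.

Competition also changes C and R, which makes intermediate values ambiguous. The useful condition is therefore S ≈ B. After 24 and 48 hours at 30°C under humidity, retain isolates reading no higher than the indicator-free blank mean plus four blank standard deviations. Few indicators have been validated, so verify this with nonproducers and a known hydrophobic-antibiotic producer.

Once S ≈ B, the remaining differences are noise, and the twelve darkest wells need not be the twelve most potent. Choose among reproducible hits by excluding strong acidification and testing their extracts in broth.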